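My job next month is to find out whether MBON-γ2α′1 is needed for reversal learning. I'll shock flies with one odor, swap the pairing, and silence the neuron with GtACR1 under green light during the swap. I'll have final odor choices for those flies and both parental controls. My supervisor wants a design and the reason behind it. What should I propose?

A quick full-power null could make me wrongly dismiss this neuron. Silencing sometimes changes reversal detectably in dim light but not at the highest dose. Nobody knows why. Opsin and membrane properties, circuit feedback and responses to light itself are only candidates. The effect may not even shrink, since noise around a steady, modest effect could look the same. I'd need a genotype-by-dose interaction to claim a difference. Either way, one dose can miss it. I'll propose three, including a low one, with both controls at each, and repeat any lone hit.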